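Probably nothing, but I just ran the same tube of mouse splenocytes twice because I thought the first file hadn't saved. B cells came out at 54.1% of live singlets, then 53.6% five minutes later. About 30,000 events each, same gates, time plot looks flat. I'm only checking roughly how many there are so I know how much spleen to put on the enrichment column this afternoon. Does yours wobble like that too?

That much wobble is normal on any cytometer. With 30,000 events and a population near 54%, random sampling alone gives a standard deviation of about 0.3 percentage points per run, or about 0.4 for the difference between two runs. Your gap of 0.5 is right in line with that, so call it 54%, which is also typical for mouse spleen. There's no need to run it again.

For this afternoon, multiply your total viable cell count by 0.54 to get the B cells going in, then allow for losses in the washes and on the column. Starting with three to four times as many splenocytes as the B cells you need gives a comfortable margin. For example, for 10 million B cells, take 30 to 40 million splenocytes, which contain about 16 to 22 million.

Scale the antibody cocktail and beads to the total cell number, and check that the load fits the column. If it's a Miltenyi LS, the limit is 100 million labelled cells, so one normal spleen fits comfortably, whereas an MS holds only 10 million labelled cells. Keep the buffer cold and pass the suspension through a 30 to 40 µm strainer just before loading, since clumps are the usual reason for a slow column. Save a small aliquot of the input to run beside the enriched cells, and keep both fractions until you've checked the purity.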